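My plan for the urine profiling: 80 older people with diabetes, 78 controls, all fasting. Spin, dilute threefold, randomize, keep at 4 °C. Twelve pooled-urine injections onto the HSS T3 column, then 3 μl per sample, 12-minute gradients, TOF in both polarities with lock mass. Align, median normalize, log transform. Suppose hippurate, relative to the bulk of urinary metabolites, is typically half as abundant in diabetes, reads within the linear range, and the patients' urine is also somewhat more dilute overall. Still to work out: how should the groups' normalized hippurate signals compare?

Let's write each signal as relative abundance times urine concentration times instrument response. Dividing by the sample's median should cancel the overall concentration and any response change shared across features. Now imagine we got the wrong ratio even though the pooled injections and lock mass looked fine. Where could it have slipped through?

We could start with drift. Our 158 samples at 12 minutes each take about 32 hours per polarity. The opening pooled injections condition the column and lock mass corrects mass accuracy, but neither shows whether hippurate's response sags the next day. However, we randomized, so both groups experience the same sag. To create or erase a twofold difference, we'd need roughly twofold drift relative to the median, with the groups run at nearly opposite ends. Even a 20% drift would probably leave only a percent or so between shuffled groups, and alignment handles modest retention shifts.

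Next we check the denominator, since a pool can't reveal a bias between groups. Glucose and drugs add signals in patients, while dilution pushes weak features below detection. But a median across thousands of features hardly moves for a few huge peaks, and glucose elutes near the void on T3, well before hippurate, so it shouldn't suppress it. Somewhat more dilute urine is also unlikely to lose enough features to mimic a twofold change, particularly if we take the median over a common, well-detected set.

So we should see normalized hippurate in the diabetes group at about half the control level. That is a difference of about −1 in log2, −0.30 in log10 or −0.69 in natural logs, with plenty of overlap between individuals. The raw signal will be somewhat below half because of the extra dilution, and normalization removes that part.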